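A tool earns the word "specific" from a limited survey, and in a new setting it may select things that the survey never included. Their effects then swell those of its intended target.

Primers regarded as specific to the diatom Pseudo-nitzschia illustrate this. In Arctic water they also match a cold-loving diatom from a different genus. Counting every product inflates the species list, so each must be identified against sequenced references.

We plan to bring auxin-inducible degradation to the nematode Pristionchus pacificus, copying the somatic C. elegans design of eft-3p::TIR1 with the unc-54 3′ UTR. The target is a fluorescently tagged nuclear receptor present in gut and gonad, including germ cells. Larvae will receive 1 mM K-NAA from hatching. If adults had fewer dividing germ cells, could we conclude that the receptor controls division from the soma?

| Diatom survey | Worm experiment |
|---|---|
| Primers taken to new waters | Driver taken to a new species |
| Intended genus | Somatic tissues |
| Additional diatom | Possibly germ cells |
| Inflated species list | Inflated role for the soma |

The shared logic warns that control from within germ cells could be mistaken for a signal from outside. It can't tell us where this driver is active in Pristionchus.

Even in C. elegans, the design can strongly deplete germline protein, probably because germ cells make some TIR1, though laboratories' experiences are mixed. The supposed result would thus leave the site of action unresolved. Check by measuring receptor fluorescence in independently marked germ cells after the full exposure, relative to tagged animals without TIR1. Then compare a germline-only driver with gut and somatic gonad drivers, validating each in this species. Conclude somatic control if somatic depletion reduces division while the germline receptor remains intact.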